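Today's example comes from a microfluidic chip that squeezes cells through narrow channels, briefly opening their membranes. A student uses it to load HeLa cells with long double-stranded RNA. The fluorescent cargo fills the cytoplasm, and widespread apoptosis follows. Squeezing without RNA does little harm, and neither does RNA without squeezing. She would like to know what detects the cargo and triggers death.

You may want to cross endosomal receptors off her list. But think of a car with its brake on. Pressing the accelerator achieves little, yet the engine works. Here the accelerator is endosomal TLR3 signalling through TRIF, and the brake is cFLIP, which inhibits caspase 8. cFLIP needs constant replacement, so when cytosolic PKR stops translation, the brake releases. Her RNA-only control never released it.

What should she do? Above all, she should remove TRIF and PKR, singly and together, then squeeze those cells alongside normal ones and watch from hour three to hour twenty-four. A final snapshot could conceal a delay. Partial rescue without TRIF and full rescue without both would implicate both pathways.

She should also neutralise endosomes with 20 millimolar ammonium chloride for six hours beforehand, verifying that stress granules still form. Then she should repeat her harmless RNA-only control after knocking down cFLIP. It ought to turn lethal.

This picture comes from injected HeLa cells, so her chip needs these checks. Meanwhile, she can claim only that delivery caused apoptosis.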